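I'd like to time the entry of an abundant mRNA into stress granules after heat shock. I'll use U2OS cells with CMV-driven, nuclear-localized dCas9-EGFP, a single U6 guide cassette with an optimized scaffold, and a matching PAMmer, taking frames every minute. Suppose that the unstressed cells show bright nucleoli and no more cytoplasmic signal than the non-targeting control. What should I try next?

Start from the fact that your probe is made in bulk, while its behavior depends on a second molecule made separately. When production exceeds what a cell's partners or disposal systems can handle, the uncontrolled copies dominate the picture. Some fluorescent reporters are built to be destroyed unless an RNA protects them, yet glow without that RNA when expressed too strongly, probably because degradation can't keep pace.

For you, the controlling partner is the guide. Unloaded dCas9 collects in nucleoli, so that image would point to a guide shortage. New spacers would probably fail in the same way, and an empty granule would tell you nothing about whether the mRNA had entered.

Raise the supply of guide relative to protein before redesigning anything. One cassette can be insufficient in a CMV line, however abundant the transcript, and an optimized scaffold is no guarantee. Put three to six complete cassettes on one plasmid, repeating your present spacer and giving each its own U6 promoter, scaffold and terminator. Keep the PAMmer. If possible, move to Tet-On dCas9, titrating from about 1 µg/mL doxycycline. Begin heat shocks once the cytoplasmic-to-nuclear ratio exceeds that of a copy-matched non-targeting control.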